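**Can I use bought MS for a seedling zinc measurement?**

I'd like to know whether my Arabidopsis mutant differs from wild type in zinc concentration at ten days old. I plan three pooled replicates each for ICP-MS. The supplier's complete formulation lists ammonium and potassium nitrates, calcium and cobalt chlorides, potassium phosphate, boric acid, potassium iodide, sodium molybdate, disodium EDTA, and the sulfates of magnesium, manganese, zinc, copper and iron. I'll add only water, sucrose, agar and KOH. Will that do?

**Best answer:** Yes. A premix needs more attention when it contains citrate or its ingredients are undisclosed, since citrate reduces iron in Arabidopsis at ten days and can make a mutant show a zinc shortfall that wouldn't otherwise be evident yet. Your complete list has no citrate in any form, and none of your additions supplies it.

Use the powder you have. Grow both genotypes on one batch, pool about 200 seedlings per replicate, and rinse, dry and weigh them as usual. Report the result as the day-10 zinc comparison on that medium.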